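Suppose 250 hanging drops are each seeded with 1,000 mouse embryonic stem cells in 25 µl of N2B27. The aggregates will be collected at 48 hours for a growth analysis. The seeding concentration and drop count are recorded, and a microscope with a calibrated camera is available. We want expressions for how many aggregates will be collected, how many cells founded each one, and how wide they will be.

Begin with what happens inside a drop. Setting yield equal to 250 assumes that all its cells join together. They do so in drops with serum and LIF, and in N2B27 in round-bottomed wells. In hanging N2B27, they usually end up in several aggregates of different sizes.

Let k be the mean number per drop. Summing over drops gives 250k aggregates, and collecting a fraction f gives N = 250kf.

Those aggregates were founded by at most 250,000 cells, since some cells may join nothing. Dividing by 250k gives a mean founding number of at most 1,000/k. Using 1,000 would therefore understate each aggregate's growth, on average.

A sphere's volume is proportional to its diameter cubed. If one aggregate containing everything has diameter D, then k equal ones have d = D × k^(-1/3). For an illustrative k of three, d is about 0.69D. Real shares are unequal, so this supplies only a scale.

Geometry cannot supply k or the spread, and existing evidence is merely descriptive. Obtain both by photographing roughly ten drops just before collection, including every small aggregate, and report the whole distribution.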